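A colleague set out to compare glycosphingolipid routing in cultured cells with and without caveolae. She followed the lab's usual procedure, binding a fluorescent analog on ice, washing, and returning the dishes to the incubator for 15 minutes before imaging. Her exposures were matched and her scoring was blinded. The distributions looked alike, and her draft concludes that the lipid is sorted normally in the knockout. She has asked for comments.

Load the cells continuously with 5 µM albumin-complexed BODIPY-lipid for 3 hours at 37 °C, then wash and chase for 1 hour. Caveolae traffic slowly, and their absence becomes apparent under prolonged lipid excess, so the draft's brief pulse could look normal despite a defect. Retain it as the control that ought to match. After loading, compare the proportion of probe in LysoTracker-positive compartments in live cells, which should be higher in knockouts. Since other laboratories' findings conflict, she should test this in several clones before drawing either conclusion.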